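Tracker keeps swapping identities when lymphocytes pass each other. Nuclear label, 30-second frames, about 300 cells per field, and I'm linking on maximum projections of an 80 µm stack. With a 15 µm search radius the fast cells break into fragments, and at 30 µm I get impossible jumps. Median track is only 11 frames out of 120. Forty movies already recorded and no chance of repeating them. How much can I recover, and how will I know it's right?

You can probably recover most of the speed and turning information, provided you kept the z-stacks, though few tracks will span the hour because cells leave the volume. The projection is the likeliest culprit, since it merges nuclei that are far apart in depth. Lymphocytes usually move under 10 µm in 30 seconds, so breaks at 15 µm suggest missed detections more than speed.

1. Redetect in 3D. Check voxel size and timestamps, correct any drift, and try TrackMate's LoG detector at a diameter of 6 to 7 µm. Use StarDist or Cellpose in 3D if touching nuclei still merge. Inspect the detections before linking, especially deep in the stack.

2. Link with the LAP tracker at about 15 µm, with splitting and merging off. Allow gaps of one or two frames over about 20 µm, and add size and intensity penalties. If crossings still swap, try the Kalman tracker, though it can lose cells at sharp turns.

3. Cut tracks at ambiguous encounters, since a false join does more harm than a break.

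4. Build a reference by hand. Follow 50 or so randomly chosen cells in 3D across several movies, including crowded ones and every condition. Tune on half and test on the rest, counting wrong and missed links. Even 1% wrong links leaves about a quarter of 30-frame tracks with an error, so longer tracks alone prove nothing.

5. Check that speeds and turning angles match the manual tracks, that remaining tracks mostly end at the volume's boundaries, and that conclusions hold at radii of 12, 15 and 18 µm. Then batch all forty with fixed settings.

If only projections survive, use the Kalman tracker, cut at overlaps, and report 2D step speeds and short-lag persistence. Either way, summarize per movie and avoid keeping only long tracks, which favors slow cells. One movie tracked in 3D will show you how much you stand to gain.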